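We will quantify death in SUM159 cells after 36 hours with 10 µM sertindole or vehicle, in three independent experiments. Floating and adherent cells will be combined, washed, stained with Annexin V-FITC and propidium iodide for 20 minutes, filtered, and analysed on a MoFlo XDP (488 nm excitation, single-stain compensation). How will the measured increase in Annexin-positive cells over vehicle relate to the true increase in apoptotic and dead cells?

Your cytometer counts any green emission excited at 488 nm as Annexin signal, so it is worth asking whether retained sertindole could mimic binding to phosphatidylserine. The drug is fluorescent and lipophilic enough to accumulate in cells, but its indole chromophore absorbs in the ultraviolet and should be essentially unexcited at 488 nm. Drug-stressed cells can gain some autofluorescence, although this would have to approach the usually tenfold or greater Annexin shift to imitate a positive population. If there were no extra death, you would expect at most a small shift of the whole negative peak. An unstained, treated tube would confirm that.

Harvesting can add or hide signal too. Rough detachment damages membranes, while washing and filtering lose fragments and clumps. Matched, gentle handling should make the added background similar in both arms, and collecting floating cells avoids the main loss. Undercounting would become serious only if many dead cells had disintegrated by 36 hours, so keep shrunken cells within your scatter gate and stain in calcium-containing buffer.

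The measured increase should therefore track the true increase in apoptotic and dead cells closely, perhaps slightly underestimating it, with no meaningful inflation from sertindole fluorescence. Report the percentage-point rise in all Annexin-positive cells over vehicle, showing the propidium iodide-negative and positive fractions separately. Double-positive cells count as dead, but do not by themselves establish that death was apoptotic.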